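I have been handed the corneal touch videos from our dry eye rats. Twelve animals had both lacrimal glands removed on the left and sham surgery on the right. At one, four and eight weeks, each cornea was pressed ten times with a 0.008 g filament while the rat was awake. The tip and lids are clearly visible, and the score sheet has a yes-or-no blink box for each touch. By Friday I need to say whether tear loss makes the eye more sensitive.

Above all, I need to score blinks during pressure separately from blinks just after release. A week after excision, an eye can blink less than sham under the filament yet often blink as it comes away. That single box would accept either, and I could report hypersensitivity in an eye whose pressure response had fallen.

So I will mark the contact frame and the frame where the tip leaves. A closure beginning between them is a pressure blink, even if it knocks the filament off. A new closure just afterward is a release blink. Half a second is an untested starting window, which I will settle on blinded pilot clips so that spontaneous blinks rarely land in it.

Could I save time with a fixed window from contact? No, because it would catch release blinks whenever the press was short. I should also check that holds were consistent, say one second.

Each valid touch becomes pressure only, release only, both or neither. With N valid touches, my primary score is 100 × (pressure only + both) / N. The release-only score is 100 × release only / N, and their sum is the combined score. I will report all three for each week.

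Next come the checks. Sham eyes should respond to about half the presses, leaving room to move either way. Dry eyes blink more anyway, so I need equally long unstimulated windows for comparison. Neither spontaneous blinking nor capsaicin responses can confirm my score, since both can rise while it falls.

If pressure and combined scores point opposite ways, I will write "reduced pressure responses with increased release blinking" and ask for epithelial nerve densities. Evidence for this reversal is thin and its link to nerve loss is correlational, so I must check each week in our own clips. I will not call release blinks pain or artifact, because their cause is unknown.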